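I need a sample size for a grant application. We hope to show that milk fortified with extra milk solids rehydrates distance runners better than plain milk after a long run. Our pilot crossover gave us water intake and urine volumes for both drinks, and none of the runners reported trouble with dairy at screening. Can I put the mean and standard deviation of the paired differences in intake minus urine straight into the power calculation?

First check that the difference represents water kept. Concentrated milk can be malabsorbed after running despite your screening, and extra stool could erase or reverse your effect. As arithmetic, one additional 600 g loose stool per five runners removes about 100 ml from the mean advantage, and it can widen the spread too.

Ask your runners about bowel movements, and treat pilot retention as an upper bound. Then repeat the pilot, weighing stools after both drinks. Subtract stool mass × 0.75, recalculate with 0.90, and size the study on the less favourable paired differences.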